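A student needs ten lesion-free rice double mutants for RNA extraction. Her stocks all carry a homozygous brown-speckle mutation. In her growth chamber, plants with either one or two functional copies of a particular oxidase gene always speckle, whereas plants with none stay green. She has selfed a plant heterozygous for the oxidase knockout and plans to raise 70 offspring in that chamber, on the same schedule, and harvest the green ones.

Question 1. Start by identifying the heterozygote's phenotype. What is it, and why does it matter?

Answer. Plants with one functional copy speckle, so suppression is recessive in this background and chamber. This matters because heterozygotes make up half the family. When they stay clean, as sid2 heterozygotes do in Arabidopsis atips1, the familiar ratio reverses to three clean plants per lesioned one. Her observations exclude that here.

Question 2. Will 70 offspring be enough?

Answer. They very probably will. The usual green fraction, p = 0.25, applies. For about 97.5% confidence, Np − 2√(Np(1−p)) must reach ten. With N = 70, this is about 17.5 − 7.2 = 10.3. She should sow enough extra seed to establish 70 plants.

Question 3. May she treat the green plants as double homozygotes?

Answer. Yes, she may, once single-mutant controls of the same age have speckled. Under dominant suppression, two thirds of the green plants would be heterozygous, but her heterozygotes fall in the speckled class. She can harvest as intended.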